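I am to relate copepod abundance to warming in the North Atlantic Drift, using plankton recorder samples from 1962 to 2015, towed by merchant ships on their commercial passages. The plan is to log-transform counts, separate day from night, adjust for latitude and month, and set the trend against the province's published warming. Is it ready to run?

Nothing here holds the observed patch still. When a window slides, a difference between places reads as change over time. In growing minipigs, a skull opening shifts relative to the brain, so labelled sites disappear under bone and seem to have stopped expressing.

Shipping lanes are my window, and I could end up calling these copepods indifferent to warming that their water never underwent. The Drift gains roughly 0.01–0.02°C a year, yet its recorder locations cool, even allowing for latitude and month. Shifting routes are probably responsible.

So it isn't ready. From one gridded product I will extract the sampled cells and months, weighted like my counts, and also the full province. Both get the same month, latitude and year model. Unless the year slopes agree, I will report abundance trends for the sampled locations without crediting regional warming.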